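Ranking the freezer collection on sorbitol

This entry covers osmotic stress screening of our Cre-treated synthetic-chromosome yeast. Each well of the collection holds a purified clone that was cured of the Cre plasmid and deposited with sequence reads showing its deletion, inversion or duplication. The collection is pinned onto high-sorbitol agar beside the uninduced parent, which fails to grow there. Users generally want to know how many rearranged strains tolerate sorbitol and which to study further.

1. Match each growing position to its deposit record, and count it as a rearranged strain. Doubt about that label arises when colonies are selected straight from an induced culture, where cells that avoided recombination may outnumber the rest however clean the control looks. Here every clone entered the screen with a known rearrangement, so no Cre reporter or fresh genotyping survey is needed.

2. Confirm that all positions, including the parent, grow on ordinary agar. This separates sorbitol sensitivity from a failed transfer.

3. Retest the hits as dilution spots from fresh cultures of equal density, because a heavy inoculum can resemble tolerance.

4. Divide the number of confirmed hits by the number of viable clones screened, and report both counts. No correction for unrearranged survivors applies, because the collection contains no unrearranged clones.

5. Rank the hits by growth on sorbitol relative to growth on ordinary agar, so that general vigor does not decide the order.

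6. Backcross the leaders and recreate promising changes in the parent, since carrying a rearrangement does not establish that it causes tolerance.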